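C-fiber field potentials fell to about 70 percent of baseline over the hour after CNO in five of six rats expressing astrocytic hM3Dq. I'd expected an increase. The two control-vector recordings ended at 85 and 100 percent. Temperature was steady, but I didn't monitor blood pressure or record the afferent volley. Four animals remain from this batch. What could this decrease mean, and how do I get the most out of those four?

My best bet is a real depression superimposed on some rundown. Assuming your rats were anesthetized, they lacked the touch and movement (Aβ) input that appears to set the direction of this effect. Astrocyte Gq activation tends to strengthen C-fiber synapses with that input and weaken them without it, at least in males. However, one control lost 15 percent, so your effect isn't established yet.

The main alternative is a drifting preparation, through falling blood pressure, deepening anesthesia or failing nerve stimulation. An off-target CNO effect is less likely, though two controls can't exclude it. Before using another rat, extrapolate each baseline slope and check the A-fiber component. A selective C-fiber decrease starting 10 to 20 minutes after systemic CNO favors real inhibition, whereas an earlier or parallel decline suggests drift. Also check expression at the recording sites, especially in the nonresponder.

Assuming the remaining four express hM3Dq, make each its own control. Record at least 30 minutes of stable baseline, an hour after vehicle, then an hour after CNO at your original dose. Monitor carotid pressure, keeping the mean above about 80 mmHg, hold anesthesia and ventilation steady, and record the dorsal root C-fiber volley. Rehearse on a naive rat first, ideally for the full duration with CNO, which gives you another control.

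Run two rats this way, without touching the paws. If the field falls only after CNO while pressure and volley hold, give the other two sciatic stimulation as you inject CNO (50 Hz, 0.1 ms pulses, five minutes), at an intensity that recruits only Aβ fibers. Deliver the same train with vehicle first to confirm that it does nothing alone. A switch to potentiation would implicate the missing input, although two animals provide only a lead. Save antagonists for a later batch, starting with strychnine because the depression appears to need glycine receptors, then DPCPX (around 1 µM in the superfusate) for adenosine A1 receptors.

If the field instead tracks pressure, correct fluids and anesthetic depth. If it tracks the volley, check the stimulating electrode and nerve moisture. With any ambiguous result, skip the pairing and use all four to establish the effect. Should it vanish, finish with 100 Hz conditioning stimulation at C-fiber strength to confirm that your preparation can potentiate.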